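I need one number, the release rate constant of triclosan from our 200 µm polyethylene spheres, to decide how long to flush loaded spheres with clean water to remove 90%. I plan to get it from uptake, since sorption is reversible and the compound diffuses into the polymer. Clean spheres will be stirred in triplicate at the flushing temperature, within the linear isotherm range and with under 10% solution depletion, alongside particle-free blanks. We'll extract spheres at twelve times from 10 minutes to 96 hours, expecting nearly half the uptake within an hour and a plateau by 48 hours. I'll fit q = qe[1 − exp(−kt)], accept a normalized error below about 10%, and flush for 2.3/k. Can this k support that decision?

Using uptake to predict release is reasonable here. With a linear isotherm, little depletion and constant diffusivity, the fraction taken up at a given time should match the fraction released from uniformly loaded spheres under similar mixing. Your temperatures match, and the blanks and direct extraction cover losses to the vessel.

The remaining step is converting k into a time. A single exponential describes a well-mixed particle with its resistance at the surface, whereas your triclosan diffuses through the polymer. The outer shell fills or empties quickly and the core follows slowly, so the apparent rate constant falls with time.

Your expected numbers show how much that matters. For diffusion in a sphere of radius a, half the exchange occurs at Dt/a² ≈ 0.03 and 90% at about 0.18, a sixfold difference in time. An exponential allows only 3.3-fold. If half the uptake takes an hour, k comes out near 0.7 per hour and you would flush for about 3.3 hours. Diffusion would need about six hours, and stopping at 3.3 would leave roughly 23% behind instead of 10%.

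The exact shortfall depends on the fit weighting and on any resistance in the surrounding water, but your error threshold would not reliably expose it. Plateau points fit almost automatically, and a curve can pass at 10% overall while missing the residual load by a factor of two.

So I would not flush for 2.3/k. Keep the experiment, fit the same twelve points with the spherical diffusion solution, and take the time to 90% uptake as your flush time, about 0.18a²/D if diffusion controls. Place several of those points between 3 and 24 hours so that the crossing is measured, and keep the flush as well stirred as the uptake, with enough fresh water to hold dissolved triclosan near zero.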